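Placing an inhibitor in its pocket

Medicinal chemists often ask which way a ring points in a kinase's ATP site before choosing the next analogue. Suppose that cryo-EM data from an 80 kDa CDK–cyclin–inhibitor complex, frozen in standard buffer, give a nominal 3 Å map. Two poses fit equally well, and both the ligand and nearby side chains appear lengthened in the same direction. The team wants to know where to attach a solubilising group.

Neither pose should guide synthesis yet. Shared elongation suggests preferred orientation, whose missing information cannot be restored by fitting and is only partly recovered by tilting. Refreeze the inhibitor complex at 0.4 mg/mL with 200 µM of a short, lysine-rich additive peptide. Since support for this remedy is limited, screen at least 500 movies and compare 3D angular coverage and directional resolution with a peptide-free control. Collect fully only when coverage is broad and smearing disappears. Then refit both poses, checking whether unexplained density, especially in the substrate groove, could be additive.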